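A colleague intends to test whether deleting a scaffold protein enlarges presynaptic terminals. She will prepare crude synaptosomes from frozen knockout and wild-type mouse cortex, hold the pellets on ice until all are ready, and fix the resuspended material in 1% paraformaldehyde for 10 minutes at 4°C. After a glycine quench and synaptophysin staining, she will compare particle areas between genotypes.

The fixation needs changing. Even these gentle conditions clump such preparations, and several joined terminals can be outlined as one large one. A difference in stickiness could then pass for a difference in size. Ethylene glycol bis(succinimidyl succinate), or EGS, adds no apparent clumping, though the images behind both observations are only qualitative.

She should pass each sample once through a 27-gauge needle in ice-cold PBS, fix with 2–2.5 mM EGS for 10 minutes without Tris, and quench in 50 mM glycine, pH 7.0, for 30 minutes at 4°C. She should then allow an hour for capture on positively charged glass and verify retention after washing.

The waiting pellets also matter, because pelleting and time promote aggregation without any fixative. Matching an unfixed sample would not exclude those aggregates, and neither would plating more thinly. Within each genotype, she should combine separately dyed aliquots before processing and count dual-color objects, remembering that same-color aggregates escape detection.

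I recommend switching to EGS, processing each sample promptly, and postponing the size comparison until both genotypes have had that check.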